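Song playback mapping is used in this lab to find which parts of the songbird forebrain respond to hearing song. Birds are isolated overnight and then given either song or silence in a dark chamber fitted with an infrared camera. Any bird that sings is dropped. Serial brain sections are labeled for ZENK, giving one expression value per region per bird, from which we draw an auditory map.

Movement induces ZENK around the song nuclei, and playback can set half or more of zebra finches hopping, even in darkness. A plain group comparison can therefore label movement areas as auditory.

1. Pilot the stimulus to find the fraction p that stay awake, silent and still, then test n/p birds to keep n. Expect to double the playback group, but trust your pilot, because that estimate has thin support.
2. Count hops, steps and wing movements blind to treatment in both groups. Include the preceding hour, since earlier activity also leaves label.
3. Let those counts decide inclusion, because logging alone corrects nothing. No validated cutoff exists, so set one from resting controls before viewing sections and apply it to everyone.
4. Report exclusions and process movers separately, since still birds may be less responsive.
5. Outline song nuclei, auditory borders and movement areas separately, because they nearly touch.
6. Recheck the video if cerebellar lobule VI or anterior striatum is induced, as this suggests missed movement.
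7. Call a region hearing-responsive when still listeners exceed still controls. Do not mask movement areas, because some also respond to sound.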